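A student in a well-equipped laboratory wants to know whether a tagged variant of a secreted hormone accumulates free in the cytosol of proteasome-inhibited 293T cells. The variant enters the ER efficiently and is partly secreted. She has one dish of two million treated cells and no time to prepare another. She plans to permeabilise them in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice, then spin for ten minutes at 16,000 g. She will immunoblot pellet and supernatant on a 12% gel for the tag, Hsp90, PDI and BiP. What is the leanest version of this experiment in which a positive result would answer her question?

Start by imagining a tag band in the supernatant and asking how else it could have got there. The obvious route is a broken ER, since that compartment holds plenty of the hormone. Low digitonin on ice preferentially opens the cholesterol-rich plasma membrane, however, and the blot already checks this. Hsp90 should come out while the soluble ER proteins PDI and BiP stay behind. The tag must be released in a clearly greater proportion than those two, which equivalent loading of the fractions will show.

Now remember that some hormone is secreted. Medium clinging to the cells could put tag in the supernatant while every marker looked perfect. Washing in cold buffer deals with this cheaply, and the cold also stops further secretion.

Secretion also means that some hormone travels in small vesicles. These may escape from permeabilised cells, and ten minutes at 16,000 g will not reliably pellet them. PDI and BiP would give little warning, because they are largely kept out of the later secretory pathway. Small aggregates, plausible after proteasome inhibition, could stay suspended too. Neither counts as free protein, so this is a real risk to her conclusion. Ultracentrifuging the same supernatant removes vesicles and sizeable aggregates without using more cells.

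Digitonin might open some later secretory compartments, but such mild treatment should limit that. Two million cells are ample for these blots. An untreated dish would be needed to show that inhibition caused the cytosolic pool, but she can establish its presence in treated cells without one.

Keep the plan with two additions: wash the cells thoroughly in cold isotonic buffer first, and respin the supernatant at 100,000 g for 30 minutes at 4°C. Blot equivalent amounts of that supernatant and the combined pellets. A clear tag signal alongside Hsp90, with PDI and BiP remaining in the pellet, would let her conclude with good confidence that the variant is free in the cytosol.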